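Can a test be passed by something that has failed? In gene correction, a reporter driven by its own promoter can mark many cells that make almost no corrective protein. The added promoter possibly interferes with the gene's own, so counting marked cells exaggerates the benefit.

In Arabidopsis meiosis, chromosomes with unrepaired breaks can seem sound until sister chromatids separate in the second division. Attachment to the sister probably hides the damage, so early inspection exaggerates repair. Both tests leave out a requirement on which success depends.

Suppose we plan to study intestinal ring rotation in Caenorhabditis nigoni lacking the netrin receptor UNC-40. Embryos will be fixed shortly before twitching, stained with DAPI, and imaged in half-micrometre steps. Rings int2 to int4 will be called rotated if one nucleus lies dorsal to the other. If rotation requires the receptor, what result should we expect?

Start by separating what is observed from what is claimed, since failures can hide between them.

| Case | Observed | Claimed |
|---|---|---|
| Gene correction | Reporter signal | Protein restored |
| Meiosis | Whole-looking chromosomes | Breaks repaired |
| Intestine | Dorsal and ventral nuclei | Cells rotated |

The match is one of inference, and cannot tell us the error's size. It is known, however, that C. elegans nuclei can take these positions in unrotated rings, making near-total failure appear modest. We should therefore suspect a deceptively weak phenotype in nigoni, and a mistaken conclusion that the receptor hardly matters.

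Looking later solves the chromosome problem, but here we must look at a different structure. Label intestinal and surrounding membranes, establish the timing in wild type, and view each ring transversely. Require both boundaries to have shifted the same way from the dorsal and ventral midlines, producing a dorsal and a ventral cell. To recognise reversed rotation, use live embryos and follow left/right identity at roughly eight-minute intervals.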